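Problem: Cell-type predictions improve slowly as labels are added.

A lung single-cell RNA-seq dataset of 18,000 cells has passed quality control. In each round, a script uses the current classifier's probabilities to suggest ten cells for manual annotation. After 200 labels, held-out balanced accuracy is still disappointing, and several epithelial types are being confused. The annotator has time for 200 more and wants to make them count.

Scripts often target middling uncertainty, around the 75th percentile, to avoid doublets, but on filtered data this generally trains a poorer model than random selection. Check whether yours does so.

To fix it, remove doublets in a separate step. Rank unlabeled cells by the entropy of their predicted probabilities, H = −Σ p log₂ p, annotate the top ten, and retrain before ranking again. Discard individual artifacts on inspection without lowering the target percentile. The benefit is not established when labels are unreliable or doublets remain abundant.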